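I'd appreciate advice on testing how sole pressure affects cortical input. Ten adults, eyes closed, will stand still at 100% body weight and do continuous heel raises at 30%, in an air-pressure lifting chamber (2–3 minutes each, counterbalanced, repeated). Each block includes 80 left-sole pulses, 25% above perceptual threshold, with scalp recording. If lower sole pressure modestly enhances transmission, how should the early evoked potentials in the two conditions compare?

Let's start with what differs between the two conditions. We lower the body weight, which by our hypothesis raises transmission a little, but we also switch from standing still to moving the stimulated foot continuously. Active movement gates somatosensory input: motor commands and the afferent traffic from the movement suppress transmission at spinal, brainstem, thalamic and cortical levels. Early evoked potentials from a moving limb commonly shrink by tens of percent, roughly a third to a half as a working estimate.

Now we set the two effects side by side. Suppose a modest enhancement means 10–20%. If movement leaves 60% of the response and unloading multiplies that by 1.2, we end up at about 70% of the standing value. We would need an enhancement of nearly 70% just to break even. Lighter heel raises take less effort, but gating occurs even with gentle or passive movement, so we can't count on the chamber to remove it. Counterbalancing won't help either, because movement always accompanies the lower load.

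We should also ask what the sole experiences. Heel raises shift the load onto the forefoot and deform the skin cyclically, so local pressure and electrode contact vary from pulse to pulse. With a stimulus only 25% above threshold, some pulses may become less effective. That is probably secondary to gating, but it means 30% body weight no longer represents a uniform fall in sole pressure.

So we should expect smaller early potentials during heel raises at 30% than during still standing at 100%, even if lower pressure really enhances transmission. That result would not count against the hypothesis. To test it, we should compare still standing at both loads, checking threshold at each. If movement also interests us, we can add heel raises at both loads and trigger the pulses at a fixed phase of the movement.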